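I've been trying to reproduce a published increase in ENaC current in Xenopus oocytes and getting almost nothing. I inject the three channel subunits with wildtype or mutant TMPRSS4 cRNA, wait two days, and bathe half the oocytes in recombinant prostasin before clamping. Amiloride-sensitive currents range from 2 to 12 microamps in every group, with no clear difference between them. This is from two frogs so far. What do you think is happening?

My best bet is that your ENaC is already largely activated, leaving little for either protease to do. Oocytes cleave the channel themselves, to an extent that varies between frogs, and a sixfold spread in expression could hide any remaining effect.

The quickest test is to measure amiloride-sensitive current at about -60 mV, perfuse trypsin or chymotrypsin at 2 µg/mL for three to five minutes, and measure again in the same oocyte. Do this for ENaC alone and with each TMPRSS4 construct. ENaC alone should rise at least twofold.

1. If ENaC alone barely responds, the channels are already near maximal activity. Try another frog, reduce cRNA to about 0.1 to 0.2 ng per subunit, and record at 24 hours. Keep collagenase treatment short and wash thoroughly. Incubate in low-sodium solution, replacing most NaCl with NMDG chloride, since sodium loading also distorts the currents.

2. If ENaC alone responds but the wildtype TMPRSS4 group doesn't, TMPRSS4 has already activated the channels, and scatter or reduced expression is hiding it. Compare fold responses to trypsin, and equalize total cRNA with an unrelated transcript.

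3. If every group responds equally well, your proteases probably aren't working. Check TMPRSS4 cRNA on a gel, confirm expression by western blot, and titrate from about 0.25 to 2 ng. Test the prostasin on a fluorogenic substrate, since some preparations are zymogen and need activating. Match the paper's concentration and exposure, as prostasin acts much more slowly than trypsin.

For the next comparison, aim for about ten oocytes per group from each of at least three frogs. Alternate groups during recording, because expression drifts through the day, and normalize to each frog's ENaC-only mean.

If it remains ambiguous, blot surface-biotinylated gamma ENaC for the fully cleaved fragment, and coinject prostasin cRNA as a positive control. Check that your subunits come from the same species as the paper's, too.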